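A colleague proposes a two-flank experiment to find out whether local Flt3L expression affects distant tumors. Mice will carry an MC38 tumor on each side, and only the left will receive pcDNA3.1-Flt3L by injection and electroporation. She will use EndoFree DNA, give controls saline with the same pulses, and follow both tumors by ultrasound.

Add an electroporated empty-vector group, prepared exactly like the construct, and make it the main comparator for both flanks. Pulsed saline accounts for the needle and the current but leaves the DNA preparation uncontrolled.

That gap matters because empty EndoFree pcDNA3.1 slows established B16F10 tumors when injected around them, even with a Limulus result below 0.1 EU/ml. Vector given a further Triton X-114 extraction shows minimal activity there. Whether MC38 tumors, electroporated or distant, respond similarly is unsettled.

She should therefore check one batch, comparing growth after saline, kit-only vector and an equal dose of extracted vector, all with pulses. Extraction takes three rounds of mixing with 0.03 volumes of equilibrated detergent, icing for 15 minutes, warming at 37°C for ten and spinning to recover the upper phase, followed by isopropanol precipitation.

If kit-only vector slows either tumor, she should repurify both plasmids this way before invoking CpG motifs. Approve the plan once any claim of a distant Flt3L effect rests on beating matched empty vector.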